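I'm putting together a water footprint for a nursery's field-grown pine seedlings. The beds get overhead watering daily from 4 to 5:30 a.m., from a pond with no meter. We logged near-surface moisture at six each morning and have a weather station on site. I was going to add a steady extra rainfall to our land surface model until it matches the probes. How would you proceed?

Put that extra water between 4 and 5:30, then fit the amount. Bursts can keep modeled soil wetter overall than equivalent drizzle, beyond the brief peak after watering. With 0.01 cm³/cm³ shifting estimates by a fifth or more, drizzle could enlarge your footprint by half and still correlate beautifully with real use.

Reports disagree, so test your own beds. Simulate both schedules with equal water, then vary the total for S = Δmoisture/Δirrigation. Divide the mean six o'clock moisture gap by S to estimate how much water drizzle would falsely add.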